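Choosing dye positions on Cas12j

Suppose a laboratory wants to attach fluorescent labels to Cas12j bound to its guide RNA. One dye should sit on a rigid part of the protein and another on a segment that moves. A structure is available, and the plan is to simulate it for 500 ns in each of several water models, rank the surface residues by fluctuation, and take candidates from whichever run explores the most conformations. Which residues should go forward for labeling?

A quick ranking could put a dye on a segment that moves only because the simulated protein is coming apart. Polarizable O3P water, combined with ff19SB/OL3, disorganizes some RNA-bound proteins in hundreds of nanoseconds. Long loops and termini go first, and the resulting spread in principal component space resembles thorough sampling.

Map flexibility in fixed-charge water with matching ions. Cas12j retains its overall fold for 500 ns with ff19SB/OL3 in OPC. That duration is no safety threshold, however, because microsecond OPC runs disrupt some intricate RNA folds and the ribosomal L1 stalk's protein-RNA interface. Therefore run matched ff14SB/OL3 replicas in SPC/E as well.

For every replica, follow native protein, interface and RNA tertiary contacts over the whole trajectory. Where a loss recurs, persists and is missing from the SPC/E runs, regard it as probable damage and examine that region in a viewer. Then rank the fluctuations, and pick both labeling sites from regions free of such damage.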